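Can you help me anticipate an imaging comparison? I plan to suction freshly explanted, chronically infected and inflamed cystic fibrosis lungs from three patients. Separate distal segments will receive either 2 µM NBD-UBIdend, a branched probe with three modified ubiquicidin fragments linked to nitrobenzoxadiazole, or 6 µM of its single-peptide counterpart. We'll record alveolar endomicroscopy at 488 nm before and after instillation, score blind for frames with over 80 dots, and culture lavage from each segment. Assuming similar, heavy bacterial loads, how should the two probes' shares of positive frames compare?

The doses supply equal amounts of peptide, since 2 µM of a three-armed probe matches 6 µM of monomer. The comparison therefore turns on what each construct encounters after instillation.

Suction removes bulk pus but leaves mucus, DNA, surfactant and neutrophil proteases, and the instilled fluid mixes the probe into them. Besides binding bacteria, cationic peptides stick to these polyanions and can be cleaved, while salt weakens their electrostatic grip. Such losses could be substantial, but they should hurt the monomer most. Once it detaches or is cut, its NBD returns to water and dims. The branched probe can hold on by its other arms, and branching tends to slow proteolysis. It would have to lose most of its labelling to erase that advantage, which is unlikely with heavy loads and prompt imaging.

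The label has a second property, since NBD brightens in any hydrophobic setting, including inflammatory cell membranes. To distort the score, however, host material would have to add dozens of bacterium-sized dots per frame. Ubiquicidin fragments favour anionic bacterial surfaces over the largely neutral outer leaflet of host cells, and whole leukocytes appear as much larger objects. Dead cells and debris may add some specks, but are unlikely to dominate. The 488 nm light also excites elastin and macrophage autofluorescence, which the baseline recordings capture. Lavage comes afterwards and cannot affect the images.

The branched probe should therefore give a clearly larger share of positive frames, with patchy punctate signal in the infected segments. The single peptide should give few positive frames, probably close to the pre-instillation level, despite equally heavy cultures. That gap would reflect better binding and persistence of the branched probe in inflamed lung.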